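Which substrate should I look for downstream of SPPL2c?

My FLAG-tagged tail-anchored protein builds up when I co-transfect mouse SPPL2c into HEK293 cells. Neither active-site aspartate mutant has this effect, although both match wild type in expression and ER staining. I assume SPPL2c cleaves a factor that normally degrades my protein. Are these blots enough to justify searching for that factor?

Best answer: Hold off, because that factor may not exist. SPPL2c can protect an uncleaved partner through binding that needs its catalytic aspartates. Your second mutant therefore shares the ambiguity of the first, however good the staining looks.

Add a mutant in the PAL motif of transmembrane segment nine, which preserves both aspartates. Verify normal expression, ER localization and loss of cleavage on a known substrate. Also include a cleavage-competent change beside an aspartate as a control for local disruption.

Across replicate normalized blots, estimate R = (mutant − vector)/(wild type − vector) with error bars. Then compare SPPL2c in FLAG immunoprecipitates, relative to FLAG protein recovered, using SPP as the specificity control.

If PAL gives R around one, your effect needs no cleavage, and weak binding by the aspartate mutants would point to protection at the active site. Start your search if all inactive versions still bind but lose the effect. Losing both throughout leaves you undecided.

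Such protection has been shown for only one partner, so test yours, including its mRNA and turnover.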